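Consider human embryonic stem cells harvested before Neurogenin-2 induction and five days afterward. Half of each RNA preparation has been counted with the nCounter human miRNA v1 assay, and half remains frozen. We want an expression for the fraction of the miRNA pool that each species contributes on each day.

Counts equal abundance times probe response. For miR-124, limited evidence indicates that the v1 response can be near zero even in neurons it dominates, so expectation must prompt its qPCR.

With doubling per cycle and equal reverse-transcription efficiency, abundance is proportional to 2^(−Cq). For an anchor miRNA measured well on both platforms, target/anchor therefore equals 2^(anchor Cq − target Cq). Multiplying by that anchor's counts estimates the missing counts, provided its probe is representative.

Average over at least two anchors per sample to obtain M. If the other counts sum to S, miR-124's share is M/(S + M), and every other share becomes count/(S + M).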